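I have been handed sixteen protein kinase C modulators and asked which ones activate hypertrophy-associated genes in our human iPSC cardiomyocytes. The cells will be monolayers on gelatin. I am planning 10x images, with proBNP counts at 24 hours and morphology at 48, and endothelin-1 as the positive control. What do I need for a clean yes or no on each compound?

My only positive control is a strong one. It can pass while these images miss modulators that lift NPPA or NPPB about two- to fivefold. Whether that comes from the cells or from coarse imaging is unresolved, and my plan is the same either way.

I need 24-hour qPCR for both transcripts, since sometimes just one responds. I will normalize to ACTB and 18S and compare with vehicle across independent differentiations, adding 10 nM bryostatin-1 as a moderate control. No compound gets a "no" until I have both results.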